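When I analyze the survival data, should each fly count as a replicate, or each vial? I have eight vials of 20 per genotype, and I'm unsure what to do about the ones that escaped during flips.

Enter each fly as an observation, but treat the vial as the independent replicate, because vial mates share food and handling. Report eight vials and 160 flies per genotype. Escapees should be right-censored on the day they escaped, which keeps the information that they survived until then.

- Make one row per fly, with genotype, a unique vial ID, day and status (1 for dead, 0 for censored). Also censor flies killed accidentally or still alive at the end.
- Plot Kaplan-Meier curves and fit a Cox model with vial as a random effect. With R's coxme package, use coxme(Surv(day, status) ~ genotype + (1 | vial), data = d). A pooled log-rank test can overstate significance when vials differ.
- Report median survival, the hazard ratio with its 95% confidence interval, and the number censored per genotype.

If the curves clearly cross, or you want something simpler, calculate each vial's Kaplan-Meier median and compare the eight values per genotype with Welch's t-test, or ANOVA for several genotypes. Plotting each vial separately first will reveal any single bad vial driving the result.

Where escape dates were not recorded, censor at the last count when the fly was known to be present. A few escapes are harmless, but flag heavy losses from one genotype, since livelier flies tend to escape.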